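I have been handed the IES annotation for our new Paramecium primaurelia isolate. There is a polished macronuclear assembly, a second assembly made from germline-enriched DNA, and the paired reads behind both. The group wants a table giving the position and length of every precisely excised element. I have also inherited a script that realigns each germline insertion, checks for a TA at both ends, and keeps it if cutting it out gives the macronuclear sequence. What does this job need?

The script should find most elements, but it treats each alignment gap as one IES. If two IESs have only a few retained bases between them, the aligner cannot anchor there and reports one insertion. Cutting at the outermost TAs then removes the spacer and a TA that the macronucleus keeps. The check generally fails, and I lose both elements. Above all, I need to test the failures as pairs before I hand over the table.

First I will run the script, making sure it tries all equivalent gap placements and saves its rejects.

Separately, I will map the germline-enriched reads to the macronuclear assembly and find positions where alignment ends pile up. I won't require TA, because its frequency is my quality check. It can approach 99%.

Then I will compare the lists. Wherever only the reads show a site, I will fetch the rejected insertion or reassemble locally.

For these sites and the other rejects, I will look for two nearby TAs at the somatic junction, then search inside the germline segment for the same TAs and spacer. I will allow spacers from one base up to the shortest spacing my aligner reliably resolves.

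A split counts only if both parts are TA-bounded, both reach the minimum in my confident set (about 26 bp, counting one TA), their lengths sum to the net insertion, and removing both restores the somatic sequence exactly. I will enter two IESs and flag ambiguous splits.

AT-rich DNA gives chance matches, so I want reads across the spacer and outer junctions. I will also amplify and sequence some discordant sites from a fresh preparation, since this splitting has not been benchmarked.

Finally, I will estimate sensitivity against any previously cloned IESs, though a small set may contain no pairs. Nested elements get scored separately, as they need excision intermediates or a line retaining the outer element.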